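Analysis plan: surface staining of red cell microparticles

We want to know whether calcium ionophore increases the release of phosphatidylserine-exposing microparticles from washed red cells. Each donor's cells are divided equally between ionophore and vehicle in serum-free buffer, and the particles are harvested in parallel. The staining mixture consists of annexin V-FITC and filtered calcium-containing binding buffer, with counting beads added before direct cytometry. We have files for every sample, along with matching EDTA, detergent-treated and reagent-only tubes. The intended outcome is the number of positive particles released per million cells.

The analysis will use conventional gating against the EDTA tubes. Particles from antigen-negative cells are required when an antibody is used to assign a surface antigen, because antibodies can adhere to microparticles without their target and an isotype may underestimate this. Our staining mixture contains no antibody. Annexin V needs calcium to bind phosphatidylserine, so EDTA already shows the background of the same probe on the same particles. No additional cell type will be prepared.

We will set the positive threshold from each matching EDTA tube by one fixed rule, keeping acquisition settings constant. Reagent-only tubes will show background events, and loss of events after detergent treatment will support their identification as vesicles.

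Particle concentration will be calculated as positive events divided by counting bead events, multiplied by the bead concentration in the tube. After correcting for dilution and harvest volume, we will express release per million cells. Ionophore and vehicle will be compared within donors, and the ratio reported with its confidence interval. Conclusions will cover only particles large and bright enough for this instrument to detect.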